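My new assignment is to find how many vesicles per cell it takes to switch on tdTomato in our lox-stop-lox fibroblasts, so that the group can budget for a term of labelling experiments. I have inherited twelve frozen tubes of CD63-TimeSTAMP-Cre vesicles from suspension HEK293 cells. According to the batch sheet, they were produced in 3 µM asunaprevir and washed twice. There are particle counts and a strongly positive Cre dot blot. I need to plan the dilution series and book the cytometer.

The amount of free Cre in these vesicles is effectively settled by the time they are purified. With asunaprevir in the culture, nearly all of it stays tied to CD63, and neither washes nor days in an incubator undo that. A dot blot cannot tell the two forms apart. I could therefore get a flat dose curve from these tubes and wrongly blame the fibroblasts.

First, and above all, I need fresh vesicles that never see the drug, collected about 48 hours after transfection. They should still load, since the linker apparently cuts slowly enough for some sorting to happen first. I will run a 3 µM culture as the uncut reference and include an unanchored Cre control. Pulses and low doses are untested, so they would have to beat the drug-free batch to earn a place.

Second, I will start cloning a Synechocystis DnaB mini-intein version, with C1A to prevent N-terminal cleavage and S155D for better release. It should carry more free Cre, and it is the only one of the two designs with demonstrated delivery.

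Third, each preparation gets used or frozen directly after purification. If it is poorly cleaved, I will change the conditions and remake it.

Fourth, I will run westerns on lysates and matched particle numbers, looking for free Cre around 38 kDa and the TimeSTAMP fusion around 100 kDa. I will record free/(free + fusion), but pick the batch with the most free Cre per particle. Since the supporting evidence is only semiquantitative, I will check 0 against 24 hours at 37 °C myself. Cre that resists added protease until I include detergent will count as luminal.

Only then comes the dose series. Endosomal escape is a separate barrier, so I will titrate chloroquine around 50 µM, track viability, and include fusogen-bearing Cre vesicles as a positive control. I will book the cytometer for 48 hours after dosing and report the dose together with its batch and chloroquine concentration.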